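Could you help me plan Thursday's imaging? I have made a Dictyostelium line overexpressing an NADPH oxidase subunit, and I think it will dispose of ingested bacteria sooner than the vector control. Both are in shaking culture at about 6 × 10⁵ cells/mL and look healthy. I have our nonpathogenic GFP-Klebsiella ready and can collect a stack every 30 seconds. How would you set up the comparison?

Spend Thursday making your control slower. Cells that sparse typically extinguish Klebsiella in six to ten of your frames, so an improvement would be hard to see.

Image control cultures grown to 0.7, 2, 3.5 and 5 × 10⁶/mL. Crowding can lengthen the half-life to around 17 minutes, although you need to verify that in your background. Commit to the lowest density giving 15–20 minutes with normal motility and uptake. Then compare both lines at that density, matching counts closely because extra crowding in the control mimics success. Report the outcome as a dense-culture result.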